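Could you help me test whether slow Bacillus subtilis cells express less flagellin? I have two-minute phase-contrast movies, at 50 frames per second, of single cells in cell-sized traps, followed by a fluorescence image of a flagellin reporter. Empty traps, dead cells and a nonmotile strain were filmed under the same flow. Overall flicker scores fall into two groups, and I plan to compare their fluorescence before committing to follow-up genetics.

Your comparison depends on who belongs in the slow group. Trapped swimmers can pass through prolonged quiet spells, so overall scores may mix them with lastingly slow cells and dilute a real expression difference. Rebuild the groups first.

1. For each trap's mean intensity, calculate M = SD(sliding 5-second window)/SD(empty trap).
2. Pool M with equal weight per cell. If there are two peaks, fit two Gaussians and take their weighted crossing as the threshold. Otherwise, keep motion as a continuous variable.
3. Inspect individual traces and find q, each cell's share of windows below threshold. Try q above 0.9 for persistently slow, below 0.1 for persistently fast, and switching for the rest. These cutoffs are untested, so vary them.
4. Compare fluorescence across all three groups, resampling cultures and cells for uncertainty. Flag slow cells that resemble the nonmotile strain, but keep them.
5. Repeat on shortened movies. If the slow group is still shrinking at two minutes, film longer.

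Pursue the genetics if the difference survives these checks, remembering that it concerns motion in traps.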